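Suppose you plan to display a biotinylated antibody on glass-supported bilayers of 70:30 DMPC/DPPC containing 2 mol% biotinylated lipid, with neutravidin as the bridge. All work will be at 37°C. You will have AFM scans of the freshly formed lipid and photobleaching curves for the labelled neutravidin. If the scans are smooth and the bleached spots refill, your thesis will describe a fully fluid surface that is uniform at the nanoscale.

**1. Would those results justify the description?**

No. The scans precede coupling, and limited imaging on a wafer shows this mixture gaining features under 300 nm across once neutravidin binds. Fluorescence easily misses these. Refilling shows mobility without proving a single phase: on glass, neutravidin on this blend recovers completely while diffusing roughly 15% more slowly than on fully fluid lipid.

**2. What should you measure?**

Coat DMPC with neutravidin as a fluid reference, matching the glass and anchor fraction and confirming similar loading by fluorescence. Bleach replicates of both surfaces at 37°C, and compare diffusion coefficients as well as mobile fractions. Also scan your bilayer at 37°C before and after coupling, since it isn't established whether the features form on glass.

**3. What can the thesis then say?**

Describe any new features without naming them, because gel domains and protein clusters are both possible. If either mobility measure trails the reference beyond replicate scatter, report it or move well inside 80–100% DMPC. Write "uniform at the nanoscale" only if the coated scans show it.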